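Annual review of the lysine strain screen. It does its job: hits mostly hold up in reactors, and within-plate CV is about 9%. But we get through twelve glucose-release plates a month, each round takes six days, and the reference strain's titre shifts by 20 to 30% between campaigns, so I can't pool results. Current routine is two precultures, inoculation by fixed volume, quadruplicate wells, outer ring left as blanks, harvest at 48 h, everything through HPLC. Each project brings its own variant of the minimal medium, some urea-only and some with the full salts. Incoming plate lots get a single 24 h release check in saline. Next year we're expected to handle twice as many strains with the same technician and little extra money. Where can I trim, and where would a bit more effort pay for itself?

I would cut to duplicates and put the spare effort into a common medium and better controls. With a 9% CV, the standard error only rises from 4.5% to about 6.4%, and twice the strains fit on the same plates with the same HPLC load. Retest the top 10 to 15% in quadruplicate.

You can trim further in two places:

- Fill the outer ring if one plate of reference strain shows no edge effect with good sealing and humidity. Going from 60 to 96 wells covers your retests.
- Rank with a lysine oxidase or acidic ninhydrin assay, checked against one campaign's HPLC results, and reserve HPLC for hits.

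Three things deserve more effort:

- Standardise on one buffered medium and nitrogen source, since the variants are my first suspect for your drift. In standard silicone plates, ammonium above about 20 mM roughly halves measurable glucose release, while urea itself does not, so your urea-only projects may get up to twice the feed. Osmolarity and pH also affect release, and urea breakdown adds ammonium and shifts pH. Some high-release plates barely respond, so test yours with both media in cell-free wells.
- Check lots in the common medium, since saline misses any ammonium effect. Sample in triplicate at 6, 24 and 48 h, and buy larger lots.
- Scatter six reference wells across each plate, started from single-use frozen stocks, and pool results as ratios to them within each medium.

Keep both precultures, since they even out fixed-volume inocula, and overlap rounds to save time. Before changing anything, sort your old reference titres by medium (especially urea versus ammonium) and plate lot to see which drives the shift.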